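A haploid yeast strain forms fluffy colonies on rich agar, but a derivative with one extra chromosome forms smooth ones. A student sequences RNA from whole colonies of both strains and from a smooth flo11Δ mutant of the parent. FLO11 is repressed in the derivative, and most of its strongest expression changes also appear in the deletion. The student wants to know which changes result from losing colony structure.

**1. What would a quick reading of the overlap get wrong?**

It would credit all the shared changes to smoothness, although the strains also share a shortage of Flo11. Deleting this adhesin alters many genes, including its own upstream regulators TEC1 and MGA1, so it can mimic an aneuploid that represses FLO11. An equally smooth mutant that keeps expressing FLO11 may change very little. So far, the student can conclude only that deleting FLO11 reproduces the shared changes.

**2. What experiment would separate the explanations?**

Delete the cell wall gene CIS3 in the euploid parent, trying other structural genes if the colonies stay fluffy. Sequence two independent isolates each of cis3Δ and flo11Δ alongside the parent and derivative. Leave the extra chromosome out of normalization, calculate log2 fold changes against the parent, and subtract one for that chromosome's genes in the derivative. Above all, confirm that cis3Δ retains most of its FLO11 expression.

Among equally smooth mutants, take the one with the smallest response as the best estimate of the morphology effect. Anything caused by smoothness should appear in all of them, and even the quietest may have side effects.

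**3. How should the results be read?**

Plot each deletion's fold changes against the derivative's and compare magnitudes among the strongest responders, since genome-wide correlations can hide the difference. Changes of similar size in all smooth strains are candidate morphology effects. Those shared with flo11Δ but missing from the quiet control are consistent with reduced Flo11 and may include regulators that help cause smoothness. Those unique to the derivative point to other effects of its genotype.

Support for cis3Δ comes from one background and growth condition, so validate it locally. Deletion colonies may keep irregular edges, and bulk RNA can hide local responses. Flo11 signaling remains an inference, and restoring FLO11 expression in the derivative would help test whether its repression drives the overlap.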